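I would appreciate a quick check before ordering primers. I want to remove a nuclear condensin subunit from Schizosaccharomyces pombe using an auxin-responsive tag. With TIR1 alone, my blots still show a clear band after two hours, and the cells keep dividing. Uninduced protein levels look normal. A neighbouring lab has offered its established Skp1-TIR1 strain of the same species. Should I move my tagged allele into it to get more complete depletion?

Yes, cross your allele into the Skp1-TIR1 strain. The concern with this fusion arises in budding yeast, S. cerevisiae, where it can slow degradation while sparing the baseline, making plain TIR1 the choice for speed. You are working in fission yeast, where attaching Skp1 is an established way to improve depletion, so that concern gives you no reason to change course. Proceed as usual by blotting before and after auxin, confirming that uninduced cells behave normally, and scoring the phenotype once the band has gone.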